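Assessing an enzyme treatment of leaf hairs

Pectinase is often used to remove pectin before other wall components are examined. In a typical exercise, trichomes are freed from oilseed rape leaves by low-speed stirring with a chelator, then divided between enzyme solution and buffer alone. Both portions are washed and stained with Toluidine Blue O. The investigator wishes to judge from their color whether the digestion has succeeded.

Wall color arises in two stages: dye must reach the acidic polysaccharides, and then bind to them. Slow access can therefore resemble absence. Arabidopsis trichomes obtained by stirring call for about an hour of staining, against five minutes for those vortexed with beads. Mechanical damage is the likely, though unconfirmed, reason. If rape hairs behave similarly, a short stain will leave even the undigested control pale.

Establish the timing for this species first, expecting an hour or more. Mix 20 µL samples in phosphate-buffered saline with 20 µL of 0.02% aqueous stain, protect them from light, and examine them after 5, 30, 60 and 120 minutes. Classify hairs as pinkish purple, faint or clear. Compare treatments at one shared time, after the positive proportion has stabilized in both, because digestion may itself alter permeability.

A vortexed sample serves to test the reagent. Stain parallel samples with Ruthenium Red, in which red walls indicate remaining pectin. Removal is plausible only when this stain and the extended incubation both give little color, and it should be verified by chemical analysis.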